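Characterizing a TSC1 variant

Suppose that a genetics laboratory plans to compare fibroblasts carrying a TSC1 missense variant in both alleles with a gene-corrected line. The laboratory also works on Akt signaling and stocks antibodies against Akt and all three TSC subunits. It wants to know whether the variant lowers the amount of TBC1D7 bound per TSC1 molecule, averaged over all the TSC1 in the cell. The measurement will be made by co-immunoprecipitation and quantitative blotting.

The appropriate experiment is an ordinary TSC1 pulldown. Subunit baits can fall short when the question is restricted to complexes bound to a kinase. Thus CBAP knockout in Jurkat cells increases the TSC1 that accompanies Akt, although pulldowns of the three TSC subunits register nothing. A question of that kind calls for an antibody against the total kinase.

Here the quantity sought is an average over the cell's entire supply of TSC1. Akt brings down only a minor fraction of TSC, and that fraction need not resemble the rest. An Akt eluate would describe the wrong population, however the variant acts.

Choose a TSC1 antibody whose epitope lies away from both the substitution and the TBC1D7-binding region. Lyse the two lines identically, precipitate from equal amounts of protein, and include an IgG control. Blot inputs and eluates for TSC1 and TBC1D7, keeping signals within the linear range. Divide eluted TBC1D7 by eluted TSC1, which allows for unequal recovery of the bait, and report the variant's ratio relative to that of the corrected line.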